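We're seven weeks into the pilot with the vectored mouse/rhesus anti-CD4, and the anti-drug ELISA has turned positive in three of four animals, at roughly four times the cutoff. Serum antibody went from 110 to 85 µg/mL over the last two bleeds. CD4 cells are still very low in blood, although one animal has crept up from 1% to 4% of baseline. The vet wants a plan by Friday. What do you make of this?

This looks like a modest anti-drug response that isn't yet affecting the study, and I'd carry on without adding immunosuppression. Vectored mouse/rhesus chimeras can draw a small response around peak expression, about where you are now, that fades untreated while depletion continues. Responses that matter usually bring steeply rising titers, collapsing drug levels and returning cells. A 23% dip could be assay variation or settling after peak expression, and 4% of baseline is still 96% depletion.

Here is the plan I'd give the vet:

1. Rerun baseline and recent sera on one plate for drug levels and anti-drug titers, animal by animal. Confirm specificity by competition, and use acid dissociation, because this much circulating drug can hide a larger response.
2. Bleed weekly for four weeks. Use absolute counts, a noncompeting CD4 clone and a CD3-positive, CD8-negative gate, so masking doesn't conceal returning cells.
3. Continue routine infection monitoring, and add creatinine and urine protein to watch for immune complex disease.
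4. Agree on triggers now. I'd reassess if drug levels halve from here with rising titers, or CD4 counts exceed 10% of baseline on two consecutive bleeds. Levels can settle well below their peak by about three months, so a fall alone isn't failure.

If an animal crosses those lines, test its serum for neutralization and biopsy a node. A different depleting clone is the best rescue, since repeating the same vector is unlikely to work. If levels plateau and depletion holds through week twelve, I'd move on to the main study.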